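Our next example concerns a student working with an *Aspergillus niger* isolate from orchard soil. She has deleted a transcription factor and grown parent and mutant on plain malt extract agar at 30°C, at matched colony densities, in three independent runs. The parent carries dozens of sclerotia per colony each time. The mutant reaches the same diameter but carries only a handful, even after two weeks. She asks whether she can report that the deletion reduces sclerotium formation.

Before answering, ask whether the control had anything to lose. With the common laboratory strain, it usually does not. That strain makes essentially no sclerotia on ordinary agar, so a defective mutant looks just like its parent. In that case you would spread a few dozen conidia on malt extract agar with 1% Triton X-100 and score after six days at 30°C.

Her parent, however, already makes dozens per colony on plain agar. The trait is visible, and there is plenty of room to detect a decrease. She has no need for detergent, which would only add the question of whether the mutant tolerates it.

So she should analyse the plates she has. For each plate, she divides the sclerotia on well-separated colonies by the number of those colonies. She then compares mutant with parent within each run, treating the three runs as her replicates. Equal diameters argue against poor growth, and the two-week observation argues against a short delay. Yes, she can report reduced sclerotium formation in this isolate on this medium.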